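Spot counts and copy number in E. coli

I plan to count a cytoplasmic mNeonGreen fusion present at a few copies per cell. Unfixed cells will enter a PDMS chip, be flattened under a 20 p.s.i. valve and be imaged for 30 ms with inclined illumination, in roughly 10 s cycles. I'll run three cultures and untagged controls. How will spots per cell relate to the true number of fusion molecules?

To be counted, a fusion must carry a working chromophore, stay reasonably still for 30 ms and lie apart from its neighbours.

Compression might seem to threaten the first condition. However, 20 p.s.i. is only about 1.4 bar, whereas unfolding a fluorescent protein's barrel by pressure takes thousands of bars. Flattening can also expel water and increase crowding, but crowding generally favours compact, folded states, and these proteins remain fluorescent even in crystals. Appreciable loss of signal by this route is therefore very unlikely. The useful effect of crowding is to slow diffusion. A free cytoplasmic protein would ordinarily travel several hundred nanometres or more during the exposure and smear out, whereas in a well-flattened cell it moves much less and stays in focus.

Maturation is a more real source of loss. For a stable fusion with a maturation half-time of roughly 10 minutes, about 75% of the tags are fluorescent at a 30-minute doubling time, and about 85% at 60 minutes. The loss would reach half only if dilution and degradation together were as fast as maturation.

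Overlap is a smaller concern. With a few molecules spread over several square micrometres and a resolution of roughly 0.3 µm, perhaps 5–15% will be lost through merging. It becomes serious only as counts rise well beyond ten per cell.

Spots per cell should therefore be approximately proportional to true copy number and modestly below it, roughly 60–80% for a stable fusion, with most mature molecules detected. Counts should come from the first exposure of each fresh batch of cells, with the untagged mean subtracted and single-step bleaching confirmed on a subset. A maturation correction based on the measured growth rate will bring the mean closer to the total, and no correction for pressure damage is needed.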